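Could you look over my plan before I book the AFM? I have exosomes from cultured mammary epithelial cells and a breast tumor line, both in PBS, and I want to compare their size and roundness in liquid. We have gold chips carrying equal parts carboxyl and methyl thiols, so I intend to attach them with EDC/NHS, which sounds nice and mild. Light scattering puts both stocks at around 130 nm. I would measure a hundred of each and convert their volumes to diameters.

Your diameters could come out roughly halved, with shape differences exaggerated by the chip. That surface can flatten vesicles and may rupture them or miss large ones, which volume conversion cannot undo. Instead, treat freshly cleaved mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then exosomes, for 30 minutes each with PBS rinses. Expect more vesicles, standing taller. Under PBS, measure height H and tip-corrected diameter D, and calculate (D²H)^(1/3). Evidence for this choice is thin, so check both stocks against independent sizes, remembering that scattering overweights large particles.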